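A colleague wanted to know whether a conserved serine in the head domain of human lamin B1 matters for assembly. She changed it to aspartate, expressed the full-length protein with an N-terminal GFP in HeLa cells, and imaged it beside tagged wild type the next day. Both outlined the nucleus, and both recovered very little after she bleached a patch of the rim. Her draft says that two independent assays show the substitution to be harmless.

Before keeping that sentence, she should remake both wild type and mutant with the CaaX cysteine changed to serine, and test all four constructs together. That cysteine carries a farnesyl group, which ties lamin B1 to the membrane. The tie can hold a poorly polymerizing protein at the rim and also slow its recovery, so her two assays could agree for the same wrong reason.

The mutant should be judged against wild type with the same tail, in HeLa cells of similar brightness, because losing farnesylation itself weakens rim targeting. She should score localization in about 200 cells per construct at 24 and 48 hours, and bleach rim, nucleoplasm and cytoplasm separately. Extra mobility or cytoplasmic signal seen only in the unanchored mutant would suggest that the anchor was compensating. Pelleting purified protein would give a separate check on assembly.

Evidence for such masking is limited to a fly lamin, so her mutant may really be normal. For now, she can write: "No difference was detected in the farnesylated protein, although anchoring could conceal a defect."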